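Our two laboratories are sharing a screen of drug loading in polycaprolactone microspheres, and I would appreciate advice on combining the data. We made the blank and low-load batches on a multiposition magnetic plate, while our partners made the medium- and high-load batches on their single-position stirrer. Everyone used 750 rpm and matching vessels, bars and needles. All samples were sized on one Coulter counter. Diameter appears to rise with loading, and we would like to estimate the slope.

Most people would pool the batches and regress diameter on loading. Here that slope would absorb any difference between the stirrers, because the higher loads all came from one machine. At a shared rpm setting, that difference can amount to roughly a third of the diameter.

Good agreement within each laboratory cannot exclude it, as each machine repeats its own bias. A 1/rpm calculation cannot exclude it either, because the displayed speed does not tell you how strongly the bath was agitated.

1. Bring the stirrers to one laboratory if possible, so that other site differences drop out.
2. Make every loading on both, with three independent batches each. If material is short, begin by repeating one loading on the other machine.
3. For the full design, fit log(batch mean diameter) = loading + stirrer + loading × stirrer.
4. Confirm the trend within each stirrer, and give separate slopes if they disagree.

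Until then, state that loading, stirrer and site changed together. Stirrer bias is too poorly characterized to predict its direction or size for your pair.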